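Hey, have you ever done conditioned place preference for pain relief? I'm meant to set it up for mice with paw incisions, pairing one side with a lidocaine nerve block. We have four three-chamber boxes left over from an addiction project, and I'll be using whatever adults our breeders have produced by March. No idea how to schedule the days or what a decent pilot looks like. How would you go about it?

I'd use single-trial conditioning the day after incision, while ongoing pain is strong. Your boxes should work if the end chambers have distinct walls and equally comfortable floors.

On days 1 and 2, allow 30 minutes of free exploration. On day 3, record a 15-minute baseline, exclude mice spending over 80% in one end, then make the incision. On the morning of day 4, inject saline into the popliteal fossa and confine the mouse to one end for 30 minutes. Four hours later, pair lidocaine with the other end. Saline goes first to avoid carryover. Counterbalance chambers and use identical brief isoflurane for both injections. On day 5, test drug-free for 15 minutes and score the change from baseline.

Practice the block first. Try 50 microliters of 0.5% lidocaine, about 10 mg/kg in a 25 g mouse, with your vet's agreement, and check how long numbness lasts.

Pilot with 10 to 12 incised mice and as many shams, staggered across days, looking for preference only after incision. Plan breeding now for 8 to 12-week-olds, balance sexes across groups and plot them separately, since an accidental mix could obscure the effect.

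If nothing shifts despite a good block, condition earlier after surgery or add a second pairing. If shams avoid the lidocaine side, suspect limb weakness and reduce the dose.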